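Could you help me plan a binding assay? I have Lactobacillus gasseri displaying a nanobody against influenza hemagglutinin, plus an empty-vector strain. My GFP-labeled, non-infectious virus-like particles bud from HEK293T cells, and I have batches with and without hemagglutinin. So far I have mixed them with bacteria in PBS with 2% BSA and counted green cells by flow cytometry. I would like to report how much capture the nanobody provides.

Add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) to every binding tube, unless your nanobody recognizes mannose. Particles lacking envelope protein can stick to lactobacilli more than particles bearing it, so subtracting them understates capture. Producer-cell glycoproteins probably bind bacterial lectins, which BSA leaves unblocked. The sugar can cut this background severalfold.

Your system is untested, so first run both particles on both strains, with and without sugar. Hemagglutinin-free binding should fall while capture holds. Then report display minus empty-vector signal, using hemagglutinin-bearing particles in sugar.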